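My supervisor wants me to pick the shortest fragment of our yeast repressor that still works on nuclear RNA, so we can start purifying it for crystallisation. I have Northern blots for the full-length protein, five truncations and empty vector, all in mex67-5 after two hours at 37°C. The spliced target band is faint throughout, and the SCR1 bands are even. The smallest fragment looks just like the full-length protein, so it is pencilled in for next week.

Before I commit months to that fragment, I notice that it also looks just like empty vector. These blots cannot tell me that any construct is active. Stopping export can expose mature mRNA to the nuclear exosome, which may have cleared the target whatever plasmid was present. I could end up purifying a dead fragment.

What I need most is a blocked control with plenty of spliced RNA, so I will repeat the comparison without Rrp6.

1. I will transform all seven plasmids into mex67-5 rrp6Δ, and into each single mutant and wild type as controls.
2. I will grow them under selection at 25°C, sample in early log phase, and transfer half to 37°C.
3. I will not simply reuse the two-hour harvest. Empty-vector samples at 15, 30, 60 and 120 minutes will show me the usable window. Old cytoplasmic message remains at about 2^(−t/h), with t the time and h its half-life, so a 15-minute half-life would leave about 6% after an hour. Long heating can drain the spliced pool even in rrp6Δ. I will take the first point with little old message and room for a severalfold fall.
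4. I will quantify precursor and spliced RNA individually against SCR1. Their ratio would confuse splicing with decay.
5. For each fragment, I will calculate 1 − S(fragment)/S(empty vector), with S the normalised spliced signal from the same strain, temperature and time. I will set this beside the baseline value, because the fragments act before the shift too.

This fix has little evidence behind it, and it has not worked consistently across labs. I need to see the deletion restore my control band, the full-length protein knock it down, and in situ hybridisation put the RNA in the nucleus. If the band stays weak, perhaps Rat1 is responsible, and I still cannot rank anything.

Only after those checks will I choose the shortest fragment that represses about as well as the whole protein.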